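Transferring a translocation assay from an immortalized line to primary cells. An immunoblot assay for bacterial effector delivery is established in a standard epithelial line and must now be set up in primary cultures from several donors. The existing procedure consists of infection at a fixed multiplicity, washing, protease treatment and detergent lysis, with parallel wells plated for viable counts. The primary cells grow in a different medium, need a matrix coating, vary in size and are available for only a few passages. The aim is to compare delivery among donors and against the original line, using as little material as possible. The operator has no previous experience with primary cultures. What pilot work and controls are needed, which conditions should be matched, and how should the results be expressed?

Pilot with one well-stocked donor, after practicing culture and banking early-passage vials from everyone.

1. Scale down to 24-well plates, lysing in about 40 µL, and check blot linearity.
2. Try three multiplicities and two times, staying below saturation and detachment. Confirm that protease removes external effector without permeabilizing cells.
3. Match passage, confluence, coating and antibiotic-free infection medium. Test the original line under both conditions, since calcium and serum affect secretion.
4. Count cells to set multiplicity, keeping volume constant.
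5. Include uninfected cells, a translocation-deficient strain, a bacterial lysis marker and cell-free coated wells, since matrix binds bacteria.
6. Measure each culture's uptake by staining bacteria in different colors before and after permeabilization. Protease spares effector from internalized bacteria, and plating pools them with attached ones.

Report effector per cell relative to the original line run alongside, with internal and external bacteria shown separately. Differences that follow uptake may not reflect injection. Housekeeping proteins mislead when cell size varies. Use at least three donors, treating each as one biological replicate.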